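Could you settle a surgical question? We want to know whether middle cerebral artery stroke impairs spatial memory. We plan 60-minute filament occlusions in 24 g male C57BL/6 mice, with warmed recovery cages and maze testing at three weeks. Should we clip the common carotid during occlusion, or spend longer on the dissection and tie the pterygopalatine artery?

Ask what else relies on the thing you would shut off. When two functions share a support, removing it disables both, though you aimed at one. Bacterial geneticists meet this when a regulatory RNA grips its target at two sites using the same bases: a mutation meant to break one contact breaks the other too.

Your shared support is the carotid. About half of these mice lack the basilar connection to the posterior cerebral artery, which then depends on carotid flow. You could damage the hippocampus directly and blame the memory loss on middle cerebral stroke.

Take the second route, because carotid closure can add hippocampal and thalamic infarcts that roughly double lesion volume. Enter through the external carotid stump, leave the common carotid open, and tie the pterygopalatine temporarily to limit collateral flow. Use a 1.5 mm coating, since longer ones can block the posterior artery's origin. Results differ among labs and cover only the first day, so inspect posterior sections in a pilot and after maze testing.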